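In mice with liver tumors engineered to secrete serotonin, urinary 5-hydroxyindoleacetic acid (5-HIAA) can stay near control levels even while urinary serotonin rises and the right heart valves roughly double in volume. Anyone relying on 5-HIAA alone may therefore discard a working model.

The cause is unknown. Excess serotonin may be cleared by routes that bypass 5-HIAA, such as glucuronidation, or the tumor may add too little to stand out against gut-derived 5-HIAA. Either way, an apparently unchanged whole-body metabolite cannot rule out a local excess of its parent compound.

Measure serotonin alongside 5-HIAA and creatinine in 24-hour urine, and compare log(serotonin/creatinine) with concurrent shams. This can reveal a difference that 5-HIAA misses, and leaves the heart intact for imaging. However, urinary serotonin can lie near the detection limit, and a rise over shams could partly reflect tumor burden. To show selective right heart exposure, compare serotonin in right ventricular and peripheral blood, using extra animals that will not be imaged.

For a workable assay, collect urine in individual metabolic cages and store it at −20 °C. Thaw, centrifuge at 2,000 × g for 10 minutes at 4 °C, and acidify to pH 2–3. Assay in triplicate by C18 HPLC with electrochemical detection and 50–5,000 nmol/L standards.

The pattern occurs in male C57BL/6 mice five weeks after liver implantation of B16F0-Tph1 melanoma cells. It shouldn't be assumed for tumors with different serotonin output or metabolism. In similar models, measure both markers by default, since the extra analyte costs little.

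Results differ between labs, so check which marker separates the groups in your model, using about seven tumor-bearing mice and seven controls. Confirm with spiked samples that serotonin is quantifiable. If possible, include unmodified tumors of matched burden. If these also raise serotonin, treat the signal as nonspecific and verify the peak by LC-MS/MS.

Urinary 5-HIAA remains the standard in patients, and you should keep it in any model where it rises clearly and reproducibly. If only serotonin separates the groups, use it as your main readout and report both. If neither rises, measure serotonin in culture supernatant and right ventricular blood before rejecting the model.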